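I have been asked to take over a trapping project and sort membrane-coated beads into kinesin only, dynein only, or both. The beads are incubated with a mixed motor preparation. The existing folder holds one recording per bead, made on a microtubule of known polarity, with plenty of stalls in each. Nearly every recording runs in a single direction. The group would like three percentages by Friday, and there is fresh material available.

A quick tally would put "both" near zero even if almost every bead carried both motors. Less than a tenth of a 500-nm bead's surface can reach the track, and engaged motors and the nearby glass probably keep that side facing down. Twenty stalls are therefore one look at one patch. I can't rely on membrane fluidity either, since a diffusing motor may leave the patch before it binds. That explanation is uncertain, but I can test directly for reversals.

I need new recordings. I'll give each bead about 45 seconds to engage and note several stalls. Then I'll lift it well clear, cut the trap briefly so it tumbles in view, catch it, and put it back on the same microtubule. Once it has stalled clearly each way, it goes under "both".

My sample size per bead is its number of active placements, n. Taking p as the plus-ward share of one-way first placements, the chance of overlooking a motor is pⁿ + (1−p)ⁿ, assuming independent placements and similar beads. I'll get that below 5%. The old one-way files get labelled "direction during one placement".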